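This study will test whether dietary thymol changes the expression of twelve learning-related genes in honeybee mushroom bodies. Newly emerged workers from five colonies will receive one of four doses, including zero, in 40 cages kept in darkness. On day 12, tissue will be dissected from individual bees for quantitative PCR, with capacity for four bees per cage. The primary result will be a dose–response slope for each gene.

Caged workers of identical age diverge into nurse-like and forager-like states by day 8, and mushroom body expression differs strongly between them. Uneven proportions across doses could create or flatten a slope, so state will be determined before tissue is chosen.

We will randomly sample ten bees per cage, recording body weight, gut weight and blinded hypopharyngeal gland scores. Unwashed, gutted abdomens will undergo ten-minute hexane extraction and dose-balanced gas chromatography–mass spectrometry. Filtered hydrocarbon proportions will be grouped by Ward's method on Euclidean distances, alongside nurses and pollen foragers from the source hives. Bray–Curtis separation, with lower weights and gland scores among forager-like bees, will support the labels.

A binomial mixed model of all sampled bees will test whether dose predicts state. If so, selection will be random, because matching would remove genuine effect. Otherwise, we will equalize states across doses, using only the commoner if the other is scarce.

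We will fit ΔCq ~ dose + state + plate, with cage nested in colony as random effects. Because adjustment's benefit remains inferred, unadjusted slopes will also be reported.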